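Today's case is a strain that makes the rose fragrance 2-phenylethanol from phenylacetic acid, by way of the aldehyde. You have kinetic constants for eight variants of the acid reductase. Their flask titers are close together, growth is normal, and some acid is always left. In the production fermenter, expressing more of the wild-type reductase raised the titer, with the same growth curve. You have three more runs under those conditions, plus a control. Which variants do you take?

Ask first whether extra speed could hurt. It can when an enzyme makes a reactive aldehyde faster than the cell clears it. Cells then suffer, aldehyde slips back to acid, and flasks may give no warning because their flux is low. When that possibility is open, you spend a run on a slow variant.

But look at what happened with more enzyme. Titer rose and growth held, in the very fermenter we care about. That tells us the cells cope with additional activity and that this step limits production. The straightforward reading of the leftover acid is right, and we needn't reserve a place for a slow enzyme.

So choose the fast ones. Calculate v = kcat × S/(Km + S) for each variant across the substrate concentrations you think likely, and look at kcat/Km in case the concentration inside the cell is low. Take the top three and run them against wild type at matched expression. Follow product, acid and biomass as you normally would, then repeat the best and confirm it in fed-batch.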